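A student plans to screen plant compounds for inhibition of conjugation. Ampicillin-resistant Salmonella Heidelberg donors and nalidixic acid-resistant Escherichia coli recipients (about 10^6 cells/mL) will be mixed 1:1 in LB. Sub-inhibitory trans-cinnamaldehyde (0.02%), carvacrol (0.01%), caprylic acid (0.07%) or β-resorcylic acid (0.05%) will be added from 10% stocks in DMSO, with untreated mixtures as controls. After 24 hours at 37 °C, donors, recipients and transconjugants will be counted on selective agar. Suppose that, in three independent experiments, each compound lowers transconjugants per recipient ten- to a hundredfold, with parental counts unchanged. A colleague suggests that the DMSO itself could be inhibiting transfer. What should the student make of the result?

Let's work out what goes into each tube. From 10% stocks, we add at most about 0.2% DMSO with cinnamaldehyde, 0.1% with carvacrol, 0.7% with caprylic acid and 0.5% with β-resorcylic acid. The untreated control lacks it, and DMSO can disturb membranes, but substantial effects generally need several percent. To explain our result, as little as 0.1% would have to remove at least 90% of transconjugants while leaving both parents unaffected. That is very unlikely, even at 0.7%.

What else do the additions do? The two acids come to roughly 3–5 mM in weakly buffered LB, so they could lower the starting pH towards 6. That might contribute, but mild acidification is a poor explanation for a hundredfold fall and wouldn't apply to the other two compounds. Cinnamaldehyde can react with broth amines, and both it and carvacrol can evaporate or adsorb to plastic. Those losses would weaken inhibition. Shaking can break mating pairs, but the controls receive the same handling.

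Then we reach the plates. Could carried-over compound make transconjugants fail under double selection? The doses are already sub-inhibitory, dilution and spreading reduce them much further, and each parent still grows normally on its own antibiotic. Nalidixic acid also suppresses further transfer from sensitive donors on the agar, while rare resistant donor mutants would add background and shrink the apparent effect. We have no convincing source of a false tenfold drop here.

The student should therefore read this as a real reduction in conjugative transfer by the compounds under these conditions, with unchanged parental counts arguing against simple killing. A 0.7% DMSO control in the next run is an easy way to answer the colleague, and we expect it to resemble the untreated mixture. A pH-matched control would help clarify how the two acids act.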